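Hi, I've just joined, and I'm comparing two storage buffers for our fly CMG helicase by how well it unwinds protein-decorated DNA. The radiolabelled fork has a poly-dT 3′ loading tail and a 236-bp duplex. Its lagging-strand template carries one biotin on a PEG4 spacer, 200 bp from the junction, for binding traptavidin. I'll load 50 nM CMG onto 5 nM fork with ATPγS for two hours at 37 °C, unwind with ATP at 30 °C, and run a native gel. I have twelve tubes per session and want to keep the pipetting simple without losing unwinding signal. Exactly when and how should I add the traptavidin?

The simplest arrangement would be to decorate all the DNA in one batch, so let's see whether having traptavidin present during loading could cost us signal. CMG loads on the poly-dT 3′ tail and travels along the leading-strand template. Our biotin is on the excluded strand, 200 bp away, which is nearly 70 nm of duplex. A protein there should not obstruct the tail, and any creeping in ATPγS is unlikely to bring CMG that far. Holding traptavidin back until the ATP step therefore buys us little.

Could an apparently good buffer just be one in which the DNA has lost its decoration? Traptavidin releases biotin very slowly and is heat-stable, so two hours at 37 °C should be harmless, and the PEG4 spacer gives it good access. Late addition is actually less secure, because binding would still be under way as unwinding began. A shared batch also gives both CMG preparations identical substrate.

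The more credible trouble is that traptavidin has four binding sites. Near equal concentrations, it could bridge forks and produce slow bands that we might mistake for poor unwinding. Adding the DNA into a large excess makes it much more likely that each fork gets its own tetramer. The leftover protein has no other biotin to bind in the stated design, so we needn't remove it. Reannealing of a 236-bp duplex can also lower the yield, but changing when traptavidin goes in would not cure that.

Add traptavidin once, before CMG, to one fork master mix for all twelve tubes. Mix the fork into a 50-fold molar excess of tetramer, giving 5 nM fork and 250 nM traptavidin during loading, and leave it for 30 minutes at room temperature. Then aliquot, add CMG with ATPγS, and continue as planned. We can be quite confident that this order will preserve your unwinding signal.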